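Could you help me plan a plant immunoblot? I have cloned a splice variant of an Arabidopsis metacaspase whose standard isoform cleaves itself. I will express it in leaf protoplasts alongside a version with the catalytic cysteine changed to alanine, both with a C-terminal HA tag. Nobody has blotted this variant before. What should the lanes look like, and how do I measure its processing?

Sketch two outcomes: a largely intact mutant beside a fragmented wild type, and two similar lanes, each with full-length protein and fragments. Drawing only the first assumes that self-cleavage dominates. Splicing may have slowed that reaction, and the mutant still carries sites that other leaf proteases could cut.

1. Transfect empty vector, wild type and mutant together, and harvest at matched times. Keep damaged protoplasts as a separate sample.
2. Lyse a parallel aliquot directly in hot SDS buffer to check for breakdown during extraction.
3. On an unsaturated blot, ignore bands shared with the empty vector and calculate the cleaved fraction as fragment signal divided by fragment plus full-length signal.
4. Compare the constructs. Fragments that disappear in the mutant depend on your enzyme's activity. An unchanged fraction points to other proteases, and a partial drop suggests both routes.
5. Test both constructs for cleavage of a metacaspase substrate, using empty vector as background.

Matching lanes would not mean that your mutation failed, and fragments alone would not show activation.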